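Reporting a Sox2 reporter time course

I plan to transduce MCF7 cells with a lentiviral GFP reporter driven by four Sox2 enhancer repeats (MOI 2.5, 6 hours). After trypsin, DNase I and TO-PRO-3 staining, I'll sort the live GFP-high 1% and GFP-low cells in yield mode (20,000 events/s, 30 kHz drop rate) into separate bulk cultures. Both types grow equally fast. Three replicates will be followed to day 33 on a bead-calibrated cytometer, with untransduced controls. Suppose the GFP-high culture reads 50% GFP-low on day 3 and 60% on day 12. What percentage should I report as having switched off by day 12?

The 60% counts as switching only if the culture started pure, and these settings make that very unlikely. At 20,000 events per second and 30,000 drops per second, there are about 0.67 cells per drop. Yield mode keeps a target's drop even when other cells share it, so each GFP-high cell brings roughly 0.67 passengers, nearly all from the other 99%. The culture therefore starts at roughly 40% contaminants, or more if neighbouring drops are also collected.

Because both types grow equally fast, that fraction persists and could explain most or all of the day 3 reading. It cannot explain the later rise, however. GFP-high cells fall from 50% to 40%, a net loss of one fifth, provided this holds across replicates.

To measure switching from day 0, re-sort in purity mode and reanalyse immediately. From these data, you cannot give a reliable total and should not report 60%. Report a 10 percentage point rise in GFP-low cells, equivalent to about 20% of GFP-high cells switching off, net, between days 3 and 12.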